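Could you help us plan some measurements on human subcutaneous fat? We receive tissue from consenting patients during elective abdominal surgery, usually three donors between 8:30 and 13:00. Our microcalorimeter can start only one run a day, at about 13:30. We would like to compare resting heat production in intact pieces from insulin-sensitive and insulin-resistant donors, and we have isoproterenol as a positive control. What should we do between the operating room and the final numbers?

Your biggest decision is how the tissue waits. I would keep it warm and fed. Mouse brown and inguinal fat retain roughly their fresh basal heat for six hours in DMEM at 37 °C. The customary ice box lowers that output, by about half for brown fat in the mitochondrial buffer BIOPS, even after rewarming. Human fat still needs validation, so begin with a pilot using these steps.

1. Prewarm high-glucose DMEM containing stabilized glutamine, HEPES and 1% bovine serum albumin. Bring it to surgery in a carrier at 37 °C.
2. Sample a consistent site and cut pieces of about 40–175 mg. This is the mouse white fat range, so confirm that it gives enough signal.
3. Immerse the pieces immediately, record the time, and keep them at 37 °C for no more than six hours. Room temperature is an untested compromise. Spread both donor groups across early and late slots.
4. Weigh each piece and load it into assay DMEM at a constant combined volume, keeping oxygen availability comparable. For a 200 µL fill, the medium volume in µL is 200 minus the mass in mg. Include medium-only blanks.
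5. Add isoproterenol to separate control vials just before sealing, then allow about 45 minutes for equilibration.
6. Subtract the blanks and calculate heat per gram over one shared window, ending before any cumulative curve flattens.
7. Calculate the held-to-fresh ratio of basal heat with its confidence interval. Ideally, obtain comparable tissue early and late in a long operation ending near loading time. This validates only the wait it spans. Comparing different donors requires more replication.

Proceed if that interval excludes losses large enough to distort your donor comparison. Otherwise, shorten the wait. Your positive control cannot replace the last step, because tissue can reach full stimulated output while its baseline is badly depressed.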